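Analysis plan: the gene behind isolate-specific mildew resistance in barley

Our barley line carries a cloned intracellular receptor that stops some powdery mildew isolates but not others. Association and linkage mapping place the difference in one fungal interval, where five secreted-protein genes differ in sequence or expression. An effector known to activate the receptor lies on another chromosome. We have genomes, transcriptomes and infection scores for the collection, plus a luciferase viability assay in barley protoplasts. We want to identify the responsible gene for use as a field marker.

The first screen will test every candidate allele both with the receptor alone and with the receptor plus its known effector. Mapping detects only what varies. If all isolates make that effector, the interval may encode a suppressor of the response. Receptor-candidate pairs would miss it, because those wells contain no death to prevent.

1. We will check the effector's presence, sequence and expression against infection scores. An intact, expressed copy in colonising isolates would suggest suppression.

2. We will clone the effector and all five candidates, taking alleles from blocked and colonising isolates and omitting signal peptides. A single amino acid difference is enough to keep a gene.

3. We will confirm that receptor plus effector kills barley protoplasts, lowering receptor DNA if it kills alone.

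4. Each preparation will receive the full set below, with effector dose fixed and a neutral construct replacing omitted components.

| Constructs | Purpose |
|---|---|
| Receptor | Baseline, B |
| Receptor and effector | Death reference, D |
| Receptor and each allele | Recognition |
| Receptor, effector and each allele | Suppression, S |
| Matching mixes without receptor | Toxicity and reporter effects |

5. We will calculate fractional rescue, (S − D)/(B − D), and compare alleles within each preparation. Zero means no protection, and one means full protection.

6. We will call a suppressor if the colonising allele reproducibly reduces death, even partly, the other allele does not, and neither shifts the baseline. Receptor-dependent death caused only by the blocked isolate's allele will instead indicate ordinary recognition. Binding or phosphorylation will not decide either call, since unrecognised variants can show both.

7. We will check that the tested alleles predict infection across the collection, listing other variants as untested.

Conclusions will rest on overexpression and association, leaving the mechanism open. They will apply to this host background, since one receptor's suppressor can activate another receptor.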